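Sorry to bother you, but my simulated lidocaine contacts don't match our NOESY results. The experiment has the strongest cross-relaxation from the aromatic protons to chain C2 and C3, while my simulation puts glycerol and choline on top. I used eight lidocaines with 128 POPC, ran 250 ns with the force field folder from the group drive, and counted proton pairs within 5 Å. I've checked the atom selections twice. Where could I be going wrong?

Your lidocaine probably sits too shallow, and I'd check its charge first.

1. The protonation state may not match the sample. With a pKa near 7.9, both forms can matter, and the cation favours headgroups. Check the topology's total charge against sample pH, then run the other form.

2. Contact counts aren't cross-relaxation rates. Normalize per proton, since choline has nine methyl protons, and weight by inverse sixth power of distance. If the ranking flips, analysis explains it. Dipolar correlation functions give the rigorous comparison.

3. Insertion may be incomplete. Plot each molecule's depth, and if it drifts or molecules cluster, run three 500 ns replicas starting separated and inside.

4. The shared parameters may be unsuitable or edited. Compare the folder with a clean copy of the same release. If it's Slipids 2020, which distorts POPC's sn-1 chain at C2 and C3, see whether the original version changes your contacts, though it describes glycerol less well. If everything else passes, test lidocaine's parameters against measured partitioning.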